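A molecular change seldom confines itself to its purpose, and its side effects are easily counted as evidence for its target. Immunologists identify antibodies against a bare patch on HIV's envelope by covering the patch with a sugar. The mutation also obstructs antibodies to an adjacent surface, so these are miscounted as recognizing the patch. Independent alterations are needed to tell them apart.

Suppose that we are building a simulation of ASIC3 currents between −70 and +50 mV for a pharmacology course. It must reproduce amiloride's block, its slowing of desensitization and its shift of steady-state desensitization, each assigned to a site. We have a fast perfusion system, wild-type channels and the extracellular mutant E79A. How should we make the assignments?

It is tempting to call anything lost in E79A extracellular, just as anything blocked by the sugar is called patch-directed. Here the second casualty may be a process, desensitization, which is abnormal in E79A before drug is added. Loss of the shift therefore need not mean loss of binding. Modelled as extracellular and voltage-independent, the shift would come out roughly fivefold too large at +50 mV.

Another extracellular mutation could repeat the confusion, so begin with voltage in wild type. Measure each effect of 1 mM amiloride at both ends of the range, with identical calcium and pipette solutions. For steady-state curves, apply drug only during 20 seconds of conditioning, test at pH 6, and let the fitted slope vary.

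It is a particular property of this channel that the effects separate: positive voltage weakens block and almost erases the shift, but spares the slowing. Model the slowing as voltage-independent, assign the shift provisionally to the pore, and record intermediate voltages before interpolating.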